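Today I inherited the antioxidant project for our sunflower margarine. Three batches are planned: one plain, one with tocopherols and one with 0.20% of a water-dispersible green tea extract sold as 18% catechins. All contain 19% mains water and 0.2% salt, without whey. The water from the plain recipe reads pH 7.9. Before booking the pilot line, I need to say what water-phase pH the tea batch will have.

My first thought is that catechins barely ionise, having pKa values near 8, so I might expect pH 6 to 7. But that describes only 18% of what I am weighing out. What is the rest? Catechins keep best around pH 4 or below, which gives the supplier a reason to blend in acid. A few percent could use up the bicarbonate in our mains water, and salt offers no buffering.

The dose is 2.0 g in 0.19 L of water, or about 10.5 g/L. At that strength I will pencil in a pH in the low fours. Added acid is only an inference, and this brand may be milder, so I will look for acidulants and a solution pH on the specification, then measure our lot at 10.5 g/L in mains water.

After production, I will melt the tea and plain margarines at 80 °C and read their separated water at room temperature. If the bench solution is acidic, I also need to book a fourth batch, without extract but acidified to match, because pH affects metal solubility and could confound the antioxidant comparison.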